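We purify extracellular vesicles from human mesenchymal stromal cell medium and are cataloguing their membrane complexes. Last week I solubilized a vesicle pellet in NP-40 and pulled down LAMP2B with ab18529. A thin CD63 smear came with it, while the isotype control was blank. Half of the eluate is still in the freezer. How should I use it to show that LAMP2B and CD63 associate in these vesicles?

Spend that eluate on a LAMP2A blot with ab18528. Your capture antibody can recover a good deal of LAMP2A, which associates with CD63 and Alix, so the smear could be LAMP2A's contribution despite the blank control. This behavior is documented in just one cell line, which is why your vesicles need checking.

If you find LAMP2A, repeat with vesicles from exon 9A knockout cells, first confirming that those vesicles still carry LAMP2B and CD63. Claim the association only if it survives there and is lost when LAMP2B is removed.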